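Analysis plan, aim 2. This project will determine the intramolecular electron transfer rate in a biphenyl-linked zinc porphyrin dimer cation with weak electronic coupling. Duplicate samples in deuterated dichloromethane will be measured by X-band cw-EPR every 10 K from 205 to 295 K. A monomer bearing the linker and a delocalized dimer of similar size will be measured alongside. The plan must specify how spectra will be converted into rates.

We will exchange the five largest isotropic proton couplings together with four nitrogens per site. Nitrogen-only simulations can fit these cations poorly, and a good averaged fit at room temperature does not reveal the problem.

Couplings will come from simulating Q-band Mims ¹H ENDOR of monomer and dimer at 80 K with distributed point dipoles. Since DFT exaggerates linker spin, we will retain its within-fragment patterns and fit the porphyrin fraction. Near-infrared bands will be compared to check localization.

We choose to obtain residual widths from the monomer at each temperature, using identical couplings and a rate of 10⁻¹⁰ MHz. Only the dimer's rate will then vary. Bounds will mark a 5% rise in root-mean-square deviation and exclude coupling errors. Spectra below 225 K, or wherever the delocalized control broadens, will be set aside.

We regard proton modulation as one possible source of nitrogen-only misfit. Should a fixed, monomer-matched Gaussian fit equally well and give matching rates, we would conclude that static broadening suffices here. Improved residuals alone will not be claimed as improved accuracy, and the explicit-proton rates will be our primary result.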